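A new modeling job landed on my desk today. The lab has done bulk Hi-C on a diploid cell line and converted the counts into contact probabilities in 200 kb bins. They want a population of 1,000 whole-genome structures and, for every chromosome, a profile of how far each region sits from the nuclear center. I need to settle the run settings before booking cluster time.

The setting that deserves most of my attention is the lowest interchromosomal probability I keep. A floor near 1% looks like sensible cleaning, but an enormous number of pairs lie beneath it, and their combined pull places the chromosomes. Without them I would get distorted radial profiles and weakened A/B segregation. Here is what I will do.

1. I will set the final interchromosomal cutoff to about 0.002, independently of the intrachromosomal one. A contact with probability p belongs in about S × p of S structures, so my rarest will appear in two. Stopping at 0.008, or eight structures, feels safer but still loses contacts I need.

2. I will introduce contacts in stages, starting with the most probable. Within each stage, I will alternate between assigning contacts to structures and optimizing coordinates until convergence.

3. I will compare radial profiles and compartment segregation over the last stages and between independent runs. If changing the cutoff moves them more than rerunning does, they still depend on the cutoff. Few violations will be no excuse to stop, since an omitted contact cannot be violated.

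4. I will test positions against lamin DamID, TSA-seq or imaging that I did not fit. Plausible distances within chromosomes do not establish correct placement.

5. If the library is poor in interchromosomal contacts, I will ask for DamID and FISH to add together as restraints. I will also consider DamID if the nuclei are flat.

Should the resolution, population size or modeling method change, I will treat one population as truth, simulate its map, and rebuild it three times at each of several cutoffs to find one that recovers the known profiles. Support for 0.002 is limited to idealized simulation, with lower values and ligation noise unexplored, so step 4 matters especially if this map is shallow.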